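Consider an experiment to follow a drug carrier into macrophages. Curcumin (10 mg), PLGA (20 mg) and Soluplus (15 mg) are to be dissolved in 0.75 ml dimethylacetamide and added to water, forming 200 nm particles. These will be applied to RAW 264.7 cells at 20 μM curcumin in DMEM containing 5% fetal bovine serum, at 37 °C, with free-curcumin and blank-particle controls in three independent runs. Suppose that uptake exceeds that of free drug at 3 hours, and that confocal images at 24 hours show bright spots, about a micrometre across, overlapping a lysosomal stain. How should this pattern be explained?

I'm presumably following curcumin's fluorescence, so I first ask whether it stays with its carrier. Some will escape onto albumin, enter membranes or degrade over 24 hours. Released drug, however, should mainly give diffuse membrane staining like the free-curcumin control, and would be unlikely to dominate bright lysosomal spots. Drug still inside particles is better protected, while the blanks check for carrier fluorescence and induced autofluorescence.

Could the particles clump in the medium before uptake? They will adsorb serum proteins, but Soluplus provides steric stabilisation, and there are only about 33 µg/ml of solids. Most would have to form large clusters for clumping to explain the pattern, which seems unlikely. Sizing them in complete medium would check this.

After uptake, particles pass through endosomes that fuse and deliver their contents to lysosomes. These compartments are themselves around a micrometre across and can hold many 200 nm particles that a confocal microscope cannot resolve, so the spot size needs no prior aggregation.

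I'd explain the pattern as endocytosed, curcumin-bearing particles accumulating in late endosomes and lysosomes, consistent with the greater uptake at 3 hours. The spots represent loaded organelles, though they don't show how intact the polymer remains or how much drug has reached the cytosol.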